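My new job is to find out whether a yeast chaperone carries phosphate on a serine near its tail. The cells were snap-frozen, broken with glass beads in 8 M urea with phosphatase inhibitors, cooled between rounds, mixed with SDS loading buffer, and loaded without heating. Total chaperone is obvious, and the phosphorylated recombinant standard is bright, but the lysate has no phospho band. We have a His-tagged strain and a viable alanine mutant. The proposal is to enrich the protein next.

These samples went from urea bead lysis to the gel without ever being heated. Had the cells been boiled in SDS, I would first compare that with an unheated bead extract, because hot extraction can occasionally wipe out a phospho signal despite inhibitors while total protein looks fine. That cannot explain this blot. Low abundance of the phosphorylated form is a reasonable possibility, so I'll go ahead with enrichment.

I'll lyse the tagged strain in the same way, leaving out EDTA so that I can capture the chaperone on nickel resin in urea. Then I'll run input, flow-through, and eluate with both antibodies. The total blot will tell me whether I really concentrated it. An untagged strain will show what sticks to the resin anyway.

If a phospho band appears, I'll check that it is missing from an equally enriched, tagged version of the alanine mutant and from excess unphosphorylated recombinant protein. If nothing appears, I'll report it as undetected under these conditions and consider other growth conditions.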